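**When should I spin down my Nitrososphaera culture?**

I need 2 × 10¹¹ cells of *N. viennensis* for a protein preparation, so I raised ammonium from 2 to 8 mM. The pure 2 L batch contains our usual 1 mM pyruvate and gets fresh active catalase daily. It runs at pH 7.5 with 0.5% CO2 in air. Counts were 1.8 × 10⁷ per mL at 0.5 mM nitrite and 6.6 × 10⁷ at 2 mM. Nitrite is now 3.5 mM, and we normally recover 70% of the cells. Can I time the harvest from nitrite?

The daily catalase is what matters here, and it means you can use your nitrite calibration in the ordinary way.

Raising ammonium without raising pyruvate causes trouble when pyruvate is the culture's only means of removing peroxide. It gets consumed in that job, and growth can then stop while nitrite continues to accumulate. Such cultures need pyruvate at half the molar ammonium or more. In your vessel, catalase breaks down the peroxide and the cells get their carbon from CO2, so there is no reason to change the medium.

1. Find the yield by dividing the gain in cells by the gain in nitrite. Yours is (6.6 − 1.8) × 10⁷ divided by 1.5 mM, or 3.2 × 10⁷ cells/mL per mM. That is normal for this organism in batch culture.
2. Allow for losses. To recover 2 × 10¹¹ cells at 70%, you need about 2.9 × 10¹¹ in the vessel.
3. Convert that to a density. In 2,000 mL, it comes to about 1.45 × 10⁸ cells/mL. Use the actual remaining volume if you have sampled heavily.
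4. Find the matching nitrite concentration. You need 7.9 × 10⁷ more cells per mL than you had at your second count. Dividing by the yield gives another 2.5 mM, so the target is 4.5 mM.
5. Harvest at about 5 mM to leave a margin for counting error. You should then have around 1.6 × 10⁸ cells/mL and recover a little over 2.2 × 10¹¹ cells, with ammonium still to spare.

Until then, keep the gas, pH and daily additions as they are, since your calibration belongs to those conditions. You have only 1.5 mM to go, so assay nitrite again later today and use the rate of increase to book the centrifuge.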